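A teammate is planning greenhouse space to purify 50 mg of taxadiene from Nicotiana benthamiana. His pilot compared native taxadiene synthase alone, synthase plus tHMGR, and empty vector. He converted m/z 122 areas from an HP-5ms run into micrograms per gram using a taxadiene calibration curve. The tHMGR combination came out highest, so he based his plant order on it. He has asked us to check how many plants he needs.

Before ordering anything, express tHMGR without the synthase and inspect that extract at taxadiene's retention time. In this species, tHMGR strongly raises an endogenous compound that runs about 0.1 minute ahead of taxadiene and shares m/z 272, 257, 122 and 107. His calibration would convert its signal into taxadiene that does not exist. If the yield is overstated threefold, the harvest will deliver a third of the target.

Rebuild the estimate in this order.

1. Grow empty-vector, synthase-only, tHMGR-only and combined groups together. The original controls cannot expose a signal caused by tHMGR itself.
2. Collect full scans from m/z 30 to 300. Plot 218, 203, 175 and 147, the endogenous compound's distinguishing ions, against 272 and 122.
3. Check spectra from the front to the tail of the peak against the taxadiene standard and the tHMGR-only extract.
4. If both compounds are there, pool some synthase-only and tHMGR-only extract, and modify the temperature program or column until the pair separates. Do not substitute subtraction, because the synthase might change the amount of endogenous compound.
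5. Recalibrate under the new conditions and quantify only the peak that matches taxadiene's whole spectrum and disappears without the synthase.
6. Calculate plants needed as 50,000 µg divided by the product of verified yield in µg/g, grams of infiltrated leaf per plant and fractional purification recovery.

If the peaks will not separate, the combined treatment's yield is undetermined, and he should size the order from a verified synthase-only yield.

He should also reconsider the booster. The native synthase works in plastids and draws mainly on the MEP pathway, whereas tHMGR feeds the cytosolic mevalonate pathway. DXS and geranylgeranyl diphosphate synthase are better candidates, and together can give roughly tenfold more taxadiene. He should confirm that in his own pilot before reducing the order.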